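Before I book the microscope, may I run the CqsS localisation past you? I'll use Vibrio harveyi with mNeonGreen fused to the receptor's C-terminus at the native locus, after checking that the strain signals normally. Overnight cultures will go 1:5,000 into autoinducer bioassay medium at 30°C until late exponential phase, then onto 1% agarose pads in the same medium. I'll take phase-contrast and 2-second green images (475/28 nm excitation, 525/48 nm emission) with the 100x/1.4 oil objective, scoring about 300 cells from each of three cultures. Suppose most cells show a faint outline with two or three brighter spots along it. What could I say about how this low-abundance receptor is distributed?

The signal begins with CqsS made from its native locus, so overexpression is not driving its distribution. The receptor enters the inner membrane with its tag in the cytoplasm, where mNeonGreen folds well. Some tags will be immature and therefore missed, while any cleaved tag would fill the cytoplasm. Neither creates an outline, and normal signalling supports a functional fusion.

Other light joins the signal on the pad. Flavins fluoresce in this channel, and V. harveyi will be bioluminescent by late exponential phase, with part of its emission passing the 525/48 filter. With a scarce receptor, these could be an appreciable share of the total. To explain the pattern, however, they would have to be concentrated at the cell edge and in spots. Luciferase and most flavin signal are cytoplasmic, while the medium and agarose give a broad haze, so they should mainly reduce contrast. An identically imaged untagged parent and a frame without excitation would confirm this cheaply.

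During the two-second exposure, receptors also move and bleach. At a rough diffusion coefficient of 0.01–0.1 µm² per second, a mobile receptor travels about 0.3–0.9 µm and smears into the outline, whereas slow or anchored receptors remain as spots. The objective then merges anything closer than about 0.25 µm, and scoring omits dim or out-of-focus spots. The count therefore favours bright, slow objects and does not give the number of receptors in each.

The reasonable reading is that CqsS lies in the cell membrane and is unevenly distributed, with a faint dispersed pool and typically two or three visible foci per cell under these conditions. The foci are consistent with small clusters, although distinguishing these from individual immobile dimers would require brightness calibration or bleaching steps. The microscope session is worth booking as planned, with the untagged parent on a neighbouring pad.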